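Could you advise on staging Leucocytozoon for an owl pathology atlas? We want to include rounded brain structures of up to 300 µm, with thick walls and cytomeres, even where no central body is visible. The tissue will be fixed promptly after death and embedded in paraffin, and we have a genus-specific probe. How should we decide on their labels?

Prompt fixation makes autolysis a minor worry. I'd think harder about relying on a wall, since surrounding anatomy can draw the same border as the thing you seek. Shape misleads pollen analysts too, whose software takes stained blobs, probably cytoplasm, for viable grains.

Your apparent capsule could be a blood vessel holding many ordinary meronts. Your probe would label them, and the atlas would present them as one megalomeront. The evidence is sparse, but the possibility needs excluding.

Stain an adjacent 2 µm section for smooth muscle actin, trying clone 1A4 at 1:500 after pH 6 citrate retrieval. Look also for lining cells, erythrocytes inside an intact wall, and vascular branches. If these agree, write "intravascular meront cluster." If deeper levels show one enlarged host cell with a central body, write "megalomeront." Otherwise, write "large exo-erythrocytic structure, stage undetermined."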